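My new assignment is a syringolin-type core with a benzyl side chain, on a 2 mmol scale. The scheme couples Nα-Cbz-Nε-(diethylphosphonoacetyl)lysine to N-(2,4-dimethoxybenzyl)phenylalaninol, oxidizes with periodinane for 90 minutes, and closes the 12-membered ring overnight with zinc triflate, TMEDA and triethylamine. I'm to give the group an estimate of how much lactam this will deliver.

When I draw out the precursor, I see a lot of bulk gathered around the carbon that has to be attacked. Substituting an amide often helps a chain curl back on itself, but the substituent also occupies space. Close to a reaction centre, that second effect may dominate.

In this scheme the dimethoxybenzyl (Dmb) nitrogen and the benzyl side chain share the carbon next to the aldehyde. I couldn't tell from the drawing which effect wins, but this arrangement is known to give no macrocycle, probably because the phosphonate anion is kept away. Even omitting Dmb would give roughly a fifth of the theoretical amount. My estimate for the scheme as written is therefore nothing.

I'll propose moving Dmb to the lysine ε-nitrogen. It has to go on while that nitrogen is still an amine, so I'll start by stirring Nα-Cbz-lysine with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and NaBH₃CN in methanol at 40 °C overnight. Phosphonoacetylation comes second, followed by coupling to plain phenylalaninol and oxidation. With that aldehyde added over two hours to reach about 5 mM, I can forecast a closure of around 80%.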